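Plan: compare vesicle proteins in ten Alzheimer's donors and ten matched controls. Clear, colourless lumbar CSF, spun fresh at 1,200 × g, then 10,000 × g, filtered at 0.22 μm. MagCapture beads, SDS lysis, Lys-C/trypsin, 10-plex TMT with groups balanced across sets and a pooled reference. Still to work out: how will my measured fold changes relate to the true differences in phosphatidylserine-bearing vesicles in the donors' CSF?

MagCapture uses Tim4 to bind phosphatidylserine in the presence of calcium, so it selects the population I want to compare. The spins and filter remove cells, debris and larger vesicles, leaving the small vesicles that the measurement will describe.

Could blood from the puncture distort the comparison? Red cells and platelets can shed phosphatidylserine-bearing vesicles, and plasma contains roughly 200 times as much protein as CSF. However, CSF begins to look hazy or tinted at roughly several hundred red cells per microlitre, compared with about five million in blood. Clear, colourless samples should therefore contain no more than roughly one part blood in 10,000. That adds about 1% to total CSF protein, and most soluble protein is then washed off the beads. Even if plasma were a hundred times richer in vesicles, the addition to the vesicle pool would also be about 1% or less. Spinning fresh removes red cells and platelets before storage can break them up, and both groups undergo the same procedure. Trace blood might affect a blood-specific protein such as haemoglobin, but it is too little to create or hide a general difference between the groups.

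For quantification, twenty donors at up to nine per set require three TMT sets. Balancing the groups keeps set effects separate from diagnosis, and the pooled reference puts all sets on one scale. Equal CSF volumes without total-signal normalisation give abundance per volume, whereas normalising to total protein gives vesicle composition. As usual with TMT, co-isolated peptides pull ratios somewhat towards one, less so with MS3 acquisition.

My fold changes should therefore follow the true differences in small phosphatidylserine-bearing vesicles in direction and approximate size, erring on the conservative side. For well-quantified proteins, a consistent difference across donors can be read as a real difference in their CSF vesicles.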